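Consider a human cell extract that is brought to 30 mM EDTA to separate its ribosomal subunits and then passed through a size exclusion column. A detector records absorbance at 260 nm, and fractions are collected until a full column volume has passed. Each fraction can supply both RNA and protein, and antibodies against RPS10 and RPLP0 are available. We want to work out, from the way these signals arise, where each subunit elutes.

Each blot profile is the sum of subunit-bound protein and released protein, so it maps a subunit only when release is negligible. Magnesium removal loosens rRNA, apparently freeing essentially all RPS10 and some RPLP0. Smaller species enter more pores, so RPS10 elutes late, while its expanded subunit elutes slightly earlier than a native one. RPLP0 appears both early and late.

It follows that subunit positions must come from 18S and 28S rRNA. Assay every fraction, and accept only markers that follow their rRNA. This also checks RPS10 loss, for which evidence is limited.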